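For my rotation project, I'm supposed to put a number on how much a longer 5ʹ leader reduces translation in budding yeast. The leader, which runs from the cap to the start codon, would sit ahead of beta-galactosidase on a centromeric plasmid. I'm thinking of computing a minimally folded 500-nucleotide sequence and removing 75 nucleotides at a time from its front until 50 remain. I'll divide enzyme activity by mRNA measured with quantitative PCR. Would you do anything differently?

Each point on such a curve comes from ribosomes loading near a particular cap sequence and scanning particular bases. Removing the front changes both along with the distance. In budding yeast reporters, design determines whether translation falls about eightfold or about twofold from 50 to 500 nucleotides, even without predicted structure. You get the gentler fall by combining a constant cap end with exclusion of known repressive cytosine-rich motifs. Your enzyme reporter could give other numbers.

So build outward from one 50-nucleotide beginning, adding 50-nucleotide blocks downstream while preserving the start codon's immediate context. Keep those motifs and upstream start codons out of blocks and joins, and refold each whole mRNA computationally. List base composition and adenine-rich tracts by length, since those tracts can slightly raise output.

Add one independently designed, motif-free 500-nucleotide leader sharing only the beginning and start context. If its activity per mRNA departs from that of your longest construct, redesign and retest. If it agrees, alter any shared compositional bias at that length, and report a length effect when the decline survives.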